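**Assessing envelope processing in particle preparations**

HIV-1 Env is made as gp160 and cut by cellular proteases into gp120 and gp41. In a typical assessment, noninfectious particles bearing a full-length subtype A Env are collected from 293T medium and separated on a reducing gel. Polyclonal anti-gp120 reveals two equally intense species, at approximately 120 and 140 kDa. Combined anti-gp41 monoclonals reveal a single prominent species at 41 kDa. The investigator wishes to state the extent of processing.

The slower species should be regarded as probable gp160, which can migrate well below its nominal mass. Antibodies that stain free gp41 prominently may fail to detect precursor, even in combination. Here, mistaking the doublet for gp120 glycoforms would turn roughly half cleavage into complete cleavage.

The principal test uses an antibody to the membrane-proximal external region. Where the epitope is present, a replicate blot is incubated with 2F5 (2 µg/ml). Specific reactivity restricted to the slower species, even if slight, favors precursor. Env-free particles serve as the negative control, and a negative result requires visible staining of an equivalent quantity of authentic gp160.

Two further procedures provide support. Exhaustive PNGase F treatment of denatured, reduced material yields anti-gp120 products near 60 and 90 kDa when both proteins are present. The lectin GNA (about 2 µg/ml) preferentially marks immature precursor glycans.

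After assignment, processing is approximated as lower/(lower + upper), using background-corrected, unsaturated anti-gp120 signals. The generality of the antibody discrepancy is uncertain, and each strain requires verification.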